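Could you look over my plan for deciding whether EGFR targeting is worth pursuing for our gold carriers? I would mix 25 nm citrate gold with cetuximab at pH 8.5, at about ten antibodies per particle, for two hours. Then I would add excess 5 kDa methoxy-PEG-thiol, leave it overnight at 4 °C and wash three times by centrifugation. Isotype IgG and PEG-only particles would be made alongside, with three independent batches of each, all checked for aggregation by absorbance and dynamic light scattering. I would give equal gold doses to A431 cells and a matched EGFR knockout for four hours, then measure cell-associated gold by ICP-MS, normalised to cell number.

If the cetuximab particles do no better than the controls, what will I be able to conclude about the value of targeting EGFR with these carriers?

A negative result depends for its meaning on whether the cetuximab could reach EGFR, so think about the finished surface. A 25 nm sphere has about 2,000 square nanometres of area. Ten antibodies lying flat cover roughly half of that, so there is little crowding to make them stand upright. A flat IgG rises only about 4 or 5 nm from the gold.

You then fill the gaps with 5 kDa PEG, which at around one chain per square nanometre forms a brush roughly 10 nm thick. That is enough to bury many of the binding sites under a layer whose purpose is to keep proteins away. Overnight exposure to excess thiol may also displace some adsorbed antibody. What would stop it from displacing nearly all of it? Your cetuximab has no dedicated anchor, while the thiol bonds strongly to gold, is in excess and has all night to compete. Whatever comes off leaves in the washes, and burial only matters if antibody remains. Results differ between laboratories, so treat this as a risk to check. Absorbance and light scattering won't settle it, because gold coated only in PEG would look perfectly stable.

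A negative result would therefore say little about EGFR targeting, since you might have compared three sets of essentially identical particles.

Before the cell experiment, measure the antibody left after backfilling and washing. Strip a known amount of gold with DTT and hot SDS, and run the released protein on a gel beside cetuximab standards. If little remains, attach both antibodies through a PEG linker with a sulfur end, which should also lift them off the surface, and measure again. Confirm that the finished particles bind EGFR before you count a null on cells against targeting.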